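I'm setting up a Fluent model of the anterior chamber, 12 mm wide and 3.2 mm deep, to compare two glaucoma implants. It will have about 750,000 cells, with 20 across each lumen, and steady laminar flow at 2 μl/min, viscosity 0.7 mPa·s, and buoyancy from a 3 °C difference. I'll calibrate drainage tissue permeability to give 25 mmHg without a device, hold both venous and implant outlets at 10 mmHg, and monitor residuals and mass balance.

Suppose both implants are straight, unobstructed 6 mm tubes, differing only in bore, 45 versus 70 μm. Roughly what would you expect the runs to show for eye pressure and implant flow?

I can estimate this with two parallel resistances. The calibration fixes the tissue at (25 − 10)/2, or 7.5 mmHg per μl/min. Poiseuille's law gives about 5.2 for the 45 μm tube and 0.89 for the 70 μm tube.

What differs between the calibration and the implant runs? Only the latter contain a lumen, so calibration can't absorb mesh error there, and that error won't fully cancel between tubes carrying different shares of the flow. Still, 20 cells across a smooth flow with a Reynolds number near 1 should give resistance within a few percent. Even a 5% error shifts pressure by only about 0.2 mmHg, against a gap of over 4 mmHg.

Buoyancy is present in every run and produces only about 0.001 mmHg, so I don't need it to cancel.

I'd expect roughly 16.2 mmHg with the 45 μm implant, which would carry about 1.2 μl/min, or 59% of the outflow. The 70 μm implant should give roughly 11.6 mmHg and carry about 1.8 μl/min, or 89%. Despite nearly sixfold lower resistance, it carries only about 1.5 times the flow, because total inflow is fixed.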